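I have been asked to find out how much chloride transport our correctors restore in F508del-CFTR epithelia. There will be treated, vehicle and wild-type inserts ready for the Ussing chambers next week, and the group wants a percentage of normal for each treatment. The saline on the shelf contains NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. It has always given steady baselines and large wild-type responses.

My percentage is only useful if the bath treats mutant and normal channels alike, and this one lacks phosphate. That can make lumacaftor-rescued current roughly 2.5- to 4-fold smaller, and it lowers triple-therapy current too. Wild-type is spared, so our good controls prove nothing here and dividing by them keeps the error.

I will put 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths and cut KCl to offset the 4.9 mM potassium. Phosphate in the growth medium will not substitute. Calcium gets its own stock, and after mixing I will set pH 7.4 at 37°C and look for precipitate. The benefit needs apical sodium, so any chloride gradient will use sodium gluconate, with amiloride to silence sodium channels.

All three groups get identical solutions. From the CFTRinh-172-sensitive currents I will report 100 × I(corrected)/I(wild-type), with vehicle alongside.

The evidence is limited, so I will also run sister inserts without phosphate at matched potassium, chloride and pH. I expect corrected current to fall and wild-type to hold.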